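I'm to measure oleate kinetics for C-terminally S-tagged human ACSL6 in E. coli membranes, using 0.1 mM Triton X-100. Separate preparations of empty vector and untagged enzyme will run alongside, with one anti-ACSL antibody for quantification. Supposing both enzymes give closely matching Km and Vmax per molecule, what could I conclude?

Detergent inhibition is the obvious worry, but 0.1 mM is below micelle formation. More interesting is that an appendage sits near a moving part, where it could interfere unnoticed. Reporters fused to bacterial proteins can likewise prevent delivery into host cells from one end only, possibly by masking a signal.

A C-terminal tag can leave ACSL6 working but about tenfold slower than an N-terminal one does, probably by hindering domain closure. Reports are mixed, so each construct needs checking against native enzyme.

My supposed result is that very check. A penalty would have separated the two preparations. I could conclude that this tag is tolerated under these conditions, and report its oleate kinetics as matching untagged ACSL6, with no recloning or correction.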